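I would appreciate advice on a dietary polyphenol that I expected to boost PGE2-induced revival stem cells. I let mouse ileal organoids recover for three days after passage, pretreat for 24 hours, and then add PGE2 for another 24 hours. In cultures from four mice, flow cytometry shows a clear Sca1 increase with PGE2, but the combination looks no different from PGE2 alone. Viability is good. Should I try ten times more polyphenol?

Flat results like these can arise when a compound sustains a signal that has already faded. Passaging sets off about three days of YAP activity, and your recovery period lets it subside before the polyphenol arrives. PGE2 can induce Sca1 either way, so its success leaves this explanation open.

Keep the concentration and move the treatment forward. Split each culture into two schedules, one starting polyphenol or vehicle on Day 1 and the other on Day 3. After 24 hours, replace the treatments with or without a nonsaturating dose of PGE2, and harvest 24 hours later. Give each schedule its own controls, including 500 µM melatonin as a reference enhancer.

For each mouse, calculate (both − PGE2) − (polyphenol − vehicle) from the live Sca1+ percentages. Measure active YAP and Clu too. Reproducible enhancement confined to the early schedule would suggest that the polyphenol maintains existing activity.

This behavior is established for only one compound at a high dose, so yours may really be inactive. For now, record it as negative on Day 3 and untested earlier.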